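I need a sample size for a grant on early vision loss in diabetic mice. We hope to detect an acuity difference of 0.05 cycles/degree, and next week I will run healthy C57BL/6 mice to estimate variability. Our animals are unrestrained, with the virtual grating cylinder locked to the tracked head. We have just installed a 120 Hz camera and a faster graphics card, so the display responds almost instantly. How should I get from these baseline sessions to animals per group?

Settle how the cylinder follows the head first, because your variance estimate may depend on it. Near-instant corrections make stripes balloon on one side, which can alarm a mouse. Its reaction displaces the cylinder again, sustaining the disturbance. You could end up budgeting animals for variability that the rig creates.

1. Drive the center with an 80-frame moving average of head position, roughly 0.7 seconds. Do not apply it to grating rotation or scored head angles.
2. Tune it on live mice. Plot head and center together, look for jerks that both follow and cause shifts, and add frames until those bouts vanish. The evidence here is observational and limited, so let your animals decide the window.
3. Fix that setting for baseline, diabetic and control sessions. Recheck after any further upgrade.
4. Collect the baselines, fit a logistic to the falling side of each chance-corrected response curve, and read acuity at half-maximum. Expect around 0.4 cycles/degree.
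5. With between-mouse standard deviation s, allow about 16 × (s/0.05)² mice per group for 80% power at a two-sided 5% level. Add more if diabetic mice are likely to vary more.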